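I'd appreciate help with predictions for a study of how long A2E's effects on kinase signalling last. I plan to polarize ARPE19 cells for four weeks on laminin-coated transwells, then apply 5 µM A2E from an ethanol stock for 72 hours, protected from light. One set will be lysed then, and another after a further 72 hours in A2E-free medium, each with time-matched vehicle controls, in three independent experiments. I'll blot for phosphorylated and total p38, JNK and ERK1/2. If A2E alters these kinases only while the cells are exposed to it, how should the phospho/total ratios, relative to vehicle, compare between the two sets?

Your prediction depends on the medium change actually ending exposure. A2E is a lipophilic cation that accumulates in RPE lysosomes and other membranes, and the cells degrade or export it very poorly. Four-week polarized monolayers also divide too little to dilute it. For a true washout, most of the load would have to disappear within 72 hours, whereas most will probably remain. Vehicle controls and total kinase blots would look fine and reveal none of this.

Removing extracellular A2E could still reverse a response that depends on fresh uptake, and cells may adapt, so some decline is possible. Neither would show that the A2E had gone.

I would therefore expect any changes in phospho/total ratios relative to vehicle to largely persist in the second set, even if A2E acts only while present. A return to about 1 is the prediction only if the cells clear it, so persistence would not demonstrate lasting signalling after exposure. Measure cellular A2E in parallel inserts at both times, preferably by HPLC, and add a continuously treated 144-hour arm. Unless the load falls substantially, describe the second set as cells retaining A2E after its withdrawal from the medium.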